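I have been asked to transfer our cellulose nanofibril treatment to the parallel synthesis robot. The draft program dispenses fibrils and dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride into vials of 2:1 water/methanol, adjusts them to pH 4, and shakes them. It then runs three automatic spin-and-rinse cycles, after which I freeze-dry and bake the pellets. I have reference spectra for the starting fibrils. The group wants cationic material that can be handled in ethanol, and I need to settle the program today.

I must reset the vials to pH 8 and allow a full day of unheated shaking. The robot rinses before anything is baked, so at pH 4 it could send virtually all the silane to waste. Mild alkalinity probably lets the silane condense early enough to stay with the pellets. I will accept some clumping in exchange and inspect it by electron microscopy. Since support for these conditions is narrow, I will rinse the first product with ethanol and check that its zeta potential has turned positive against an untreated blank.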